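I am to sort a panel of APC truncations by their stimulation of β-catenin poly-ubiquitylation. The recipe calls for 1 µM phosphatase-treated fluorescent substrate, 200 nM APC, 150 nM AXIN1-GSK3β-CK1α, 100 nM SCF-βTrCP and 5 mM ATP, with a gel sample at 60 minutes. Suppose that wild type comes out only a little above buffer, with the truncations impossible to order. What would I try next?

I'd be tempted to purify fresh APC, but first I should ask how demanding the test is. It reads accumulated product after a long spell with plenty of enzyme. An endpoint that needs only modest activity stays high even when much of that activity is lost. Platelets come to mind: with their myosin motors partly inhibited they pull far less, yet look normal, probably because a normal shape requires little force.

For me, phosphorylation rate is the hidden force and the ubiquitin ladder is the shape. APC speeds phosphorylation, but AXIN1 with fully active kinases already builds a strong ladder. I could end up discarding good protein, or writing off truncations that still work.

So I'd slow phosphorylation on purpose. Less kinase or much earlier sampling might do, but neither is established for this readout. What does work is partial GSK3 inhibition, which costs the reaction more when APC is missing and brings the wild-type advantage to around sixfold. I'd titrate CHIR-99021 up to 20 µM on buffer and wild type, expecting to settle near 5 µM and 30 minutes at my 5 mM ATP. Then I'd repeat the whole panel, references included, at that one dose.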